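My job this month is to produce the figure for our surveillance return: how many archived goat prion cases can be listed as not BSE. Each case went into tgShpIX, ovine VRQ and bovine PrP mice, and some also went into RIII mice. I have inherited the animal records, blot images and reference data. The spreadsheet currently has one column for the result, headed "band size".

I cannot total that column, because band size belongs partly to the recipient. Genuine BSE gives 21K in a minority of tgShpIX mice, very roughly one in six, so a single brain could clear the wrong goat. Scrapie often gives 19K in VRQ and bovine PrP mice, so I would also leave many ordinary cases under suspicion. I will rebuild the sheet as follows.

1. I will confirm that each case's groups received aliquots of one homogenate and that every line has BSE and scrapie references. I cannot substitute tg501 controls for tgShpIX, since their shared ARQ sequence does not guarantee the same bands.
2. I will enter every positive brain separately and count 19K, 21K and mixed patterns. Any 19K keeps BSE open for now.
3. I will work out the fraction positive per line, dropping negatives lost before day 100.
4. I will multiply that fraction by a score for mean survival among positives. The score is 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 afterwards.
5. I will mark a case BSE-like if this efficiency is lower in VRQ mice than in both the ARQ and bovine PrP lines. This comparison matters most.
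6. I will inspect the bovine PrP blots, expecting mostly diglycosylated protein from BSE and much less glycosylation from scrapie-derived 19K. Where RIII brains exist, 19K supports BSE and 21K supports scrapie.
7. I will count a case as excluded only when its profile and blots both point to scrapie. Conflicts and cases that transmitted poorly everywhere go under inconclusive.

The return will therefore have three totals: excluded, BSE-like and inconclusive. Its footnote must say that the criteria rest on one BSE isolate and small groups, that low titre can skew profiles, and that mixtures have not been evaluated. Before signing, I will check that our references land in the right categories.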